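What does an off switch actually switch off? I have been reading about RNA editors in which light joins two halves of a targeting protein. The attached enzyme never stops working, and at high levels it edits the reporter in darkness, even with no guide RNA. Evidently a protein deprived of its usual means of engagement can still act, given enough of it.

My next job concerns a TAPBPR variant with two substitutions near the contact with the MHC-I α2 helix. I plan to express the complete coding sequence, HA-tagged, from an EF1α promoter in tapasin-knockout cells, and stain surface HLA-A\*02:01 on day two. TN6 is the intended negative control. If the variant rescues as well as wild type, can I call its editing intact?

I would also be assuming that breaking one mode of engagement silences an abundant protein, when another may suffice. TN6 is my dark condition, and partly folded MHC-I in the ER is what it might still reach. My variant could lose editing entirely and nevertheless pass.

So I couldn't make that claim. TN6 itself, unable to bind folded MHC-I, rescues in this full-length format, probably through nascent chaperoning. Where the RNA editor calls for trying other enzyme variants, TAPBPR calls for a different anchor. I will move the variant, wild-type and TN6 luminal domains onto the HLA-G transmembrane domain, which lets them reach the surface and makes rescue TN6-sensitive. If TN6 then drops to the empty-vector level while my variant still rescues, I will have evidence worth confirming by peptide exchange with purified protein.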